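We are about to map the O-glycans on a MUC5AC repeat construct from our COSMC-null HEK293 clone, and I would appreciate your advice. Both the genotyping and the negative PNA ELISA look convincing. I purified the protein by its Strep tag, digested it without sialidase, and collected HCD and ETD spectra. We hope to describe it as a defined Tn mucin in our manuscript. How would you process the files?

Put Hex1HexNAc1 (+365.1322 Da) beside HexNAc (+203.0794 Da) in your very first search, both variable on serine and threonine. Let them share a peptide, and raise the modification limit to cover all its sites. Your clone lacks the chaperone for C1GALT1 but retains the synthase gene, and MS can reveal small amounts of core 1 in PNA-negative material. A Tn-only search would support your description whether or not it was true.

Then proceed as follows.

1. Inspect the HCD scans for m/z 274.092 or 292.103. If either appears, add sialylated forms at +291.0954 Da per NeuAc.
2. Establish whether your preparation has any core 1, since findings vary among groups. Look for m/z 366.140 from precursors 162.0528 Da heavier than the all-Tn peptide.
3. Assign positions from ETD, and label unresolved ones ambiguous.
4. Describe any core 1 in the manuscript, treating its abundance as approximate because glycoforms ionize differently.

If your conclusions depend on having none, express the construct in C1GALT1-null cells and confirm that product by MS.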